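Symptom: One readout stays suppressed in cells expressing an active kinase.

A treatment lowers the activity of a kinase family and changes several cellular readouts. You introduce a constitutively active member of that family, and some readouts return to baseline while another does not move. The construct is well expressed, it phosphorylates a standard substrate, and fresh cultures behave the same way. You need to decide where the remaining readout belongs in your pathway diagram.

Likely cause: The readout may depend on a family member that is still inhibited. Your controls validate only the isoform you supplied, so repeating them cannot justify a separate pathway.

What to do:

1. List the isoforms that are both expressed and inhibited. If yours is the only one, this entry does not apply.
2. Try two unrelated family-wide inhibitors in untreated cells. If both reproduce the effect, suspect another isoform.
3. During treatment, deplete its receptor and the family's shared regulator in turn. A blunted response places the readout below them, though the regulator may have other targets.
4. Run the key test by depleting each isoform alone, verifying specificity and measuring every readout. Look for the stubborn readout to follow a different isoform. Combine depletions if single ones do nothing.
5. Express that isoform in active form during treatment to test mediation.

Favor another pathway if confirmed family-wide inhibition leaves the readout unchanged, or if restoring all relevant isoforms fails. Until you have tested, mark the connection as unresolved.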